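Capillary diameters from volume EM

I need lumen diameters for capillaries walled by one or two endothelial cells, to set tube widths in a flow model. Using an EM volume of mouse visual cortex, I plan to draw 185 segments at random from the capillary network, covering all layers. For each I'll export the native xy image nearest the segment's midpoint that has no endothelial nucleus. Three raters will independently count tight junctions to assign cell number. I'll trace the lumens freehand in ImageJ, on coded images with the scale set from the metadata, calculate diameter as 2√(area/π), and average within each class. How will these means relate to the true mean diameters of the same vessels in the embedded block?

Your formula assumes a perpendicular cut, but capillaries cross the native xy plane at all angles. For a cylinder tilted by θ from the z axis, the traced area is the true area divided by cos θ, so diameter is inflated by 1/√(cos θ). That adds 7% at 30°, 41% at 60° and 140% at 80°.

This would matter little if you selected nearly round profiles, but you are drawing segments at random. If their directions are roughly isotropic, half are tilted by more than 60°, and some will appear as long streaks. Curvature and finite segment length limit the extremes, leaving a mean inflation of very roughly 1.5 to 1.7 times. Coding the images and using three raters cannot remove it.

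If both classes share the same orientations, their ratio may roughly survive, with added noise. Your model needs absolute widths, however, and Poiseuille resistance varies as the inverse fourth power of diameter. Tubes 1.5 times too wide have about a fifth of the correct resistance.

Reslice perpendicular to each local centreline before tracing and counting junctions. The minor axis of an elliptical xy profile is a reasonable fallback for nearly circular lumens. As planned, both means will substantially overestimate the true diameters in the block, probably by around half or more.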